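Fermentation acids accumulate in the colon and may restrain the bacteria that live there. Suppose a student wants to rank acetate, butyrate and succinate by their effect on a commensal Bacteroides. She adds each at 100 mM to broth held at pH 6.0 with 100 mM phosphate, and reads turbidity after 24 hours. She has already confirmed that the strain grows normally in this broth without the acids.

Her check cannot validate the ranking. A buffer that is harmless alone can greatly strengthen an acid's inhibition, or turn stimulation into inhibition. She should grow triplicate cultures with each acid, and without acid, at 0, 10, 50 and 100 mM phosphate, recording final pH. Each blank-corrected turbidity is divided by the acid-free value at the same phosphate level. Ratios that shift with phosphate suggest an interaction, unless pH drift explains them. Ionic strength may contribute, and matching sodium does not equalize it. Evidence is limited, so every strain needs this test.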